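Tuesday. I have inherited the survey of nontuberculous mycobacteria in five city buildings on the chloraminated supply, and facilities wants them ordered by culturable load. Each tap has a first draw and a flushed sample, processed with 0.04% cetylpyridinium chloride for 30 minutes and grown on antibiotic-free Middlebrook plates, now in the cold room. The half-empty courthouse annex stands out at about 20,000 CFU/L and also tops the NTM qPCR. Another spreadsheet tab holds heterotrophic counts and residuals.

If I simply named the annex as worst, I could be reporting a number made up largely of other bacteria. The detergent leaves some competitors alive, and with a heavy starting load they can take over. I should be prepared for less than one colony in ten to be NTM there, against three in four or more at cleaner taps. That is enough to reorder buildings. The qPCR agreement is tempting, but standing water can encourage both groups, and DNA in a bottle doesn't tell me what is on a plate.

First I'll open that other tab and compare background and residual across the paired draws. Heterotrophs in the thousands per mL would worry me much more than low occupancy itself. Below roughly 200 I'd be more hopeful, though nobody should treat these as firm boundaries.

Next comes the essential job of finding out what the colonies are. I'll take a random 10% or more from every sample. Where hits are scarce I'll keep picking, since n negatives leave room for a fraction of about 3/n. Isolates go through bead beating and MALDI-TOF, with a mycobacterial library and control strain. I'll log NTM, other organisms, unknowns and failed subcultures in separate columns. Unknowns get acid-fast staining or sequencing.

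Then I'll multiply each presumptive CFU/L by that sample's NTM isolates over its isolates analyzed. I can't save effort by reusing a fraction from flushed water or another building.

For questionable taps, I'll collect fresh pairs and plate a range of volumes to land within 1–300 colonies. I'll try antibiotic-containing medium in parallel and check its recovery.

Facilities will get a revised order with presumptive counts, adjusted counts, isolate numbers and qPCR. Until then, high-background figures carry a warning. Should the annex's count collapse, I'll call its culture compromised and leave its true load open. Competitors can conceal NTM, the treatment kills some, and qPCR also sees dead cells.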